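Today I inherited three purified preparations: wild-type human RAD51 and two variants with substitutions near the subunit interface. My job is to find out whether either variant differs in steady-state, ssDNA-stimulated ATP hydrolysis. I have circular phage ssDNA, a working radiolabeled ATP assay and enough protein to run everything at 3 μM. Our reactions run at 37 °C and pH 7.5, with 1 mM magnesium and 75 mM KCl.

The usual first move would be to flood the reactions with DNA so that every protomer is bound. That only works if the rate levels off, and wild-type RAD51 instead climbs to a maximum and then slows. My variants might not slow by the same factor, so I could lose a nearly twofold difference by handicapping my own control.

The DNA-to-protein ratio therefore gets most of my attention. At three nucleotides per protomer, my 3 μM protein calls for 9 μM nucleotides. I will bracket that with 0, 3, 6, 9, 12, 18, 30 and 90 μM for all three proteins, holding ATP at 1 mM. Sampling only the top end could give me a flat line that I would mistake for full activation.

Next I will overlay the curves. If a variant tops out where wild type does, but lower, and more DNA fails to rescue it, weak binding is an unlikely explanation. If its maximum sits further right, I will suspect binding or assembly, remeasure protein concentrations, run a separate binding assay and show the entire curves.

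I also need to look at the left edge. A variant could run fast with little or no DNA and still have a poor maximum, so my table will list absolute rates beside fold stimulation.

If the optima coincide, I will fix DNA there and vary ATP from 5 μM to 1 mM in triplicate. I will fit v = kcat[E][ATP]/(Km + [ATP]) with [E] = 3 μM, since a severalfold Km change could go unnoticed at saturating ATP.

I won't write "normal" beside either variant until I have seen that wild type was near its own maximum. Nor will I infer a recombination defect from slow hydrolysis, because strand exchange can survive it and needs its own assay.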